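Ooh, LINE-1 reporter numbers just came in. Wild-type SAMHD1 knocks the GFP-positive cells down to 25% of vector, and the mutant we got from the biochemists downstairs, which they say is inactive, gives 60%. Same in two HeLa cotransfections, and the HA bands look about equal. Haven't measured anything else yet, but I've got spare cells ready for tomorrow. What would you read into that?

The mutant looks partly impaired, but I wouldn't yet call the remaining inhibition dNTPase-independent restriction. Ask downstairs which residue changed and what they assayed. Allosteric mutants such as D137A can be inactive when purified yet partly deplete dNTPs when overexpressed, though this may not hold everywhere, so check yours. Losing dNTPase activity can also leave nucleic acid binding intact, and overexpression could be reducing growth or reporter expression.

Tomorrow, I'd set up these in triplicate:

- Compare vector, wild type, your mutant and a catalytic null such as D207N, harvesting extra wells at 48 hours for dNTPs.
- Titrate both constructs over about a tenfold range, keeping total DNA constant, since equal HA bands could both represent saturating amounts.
- Include an unrelated protein in the same backbone. If it also gives 60%, your mutant is effectively null for restriction.
- Cotransfect each construct with plain GFP and count viable cells to catch nonspecific effects.
- Use a retrotransposition-defective reporter, such as JM111, to set your gate.

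Pools below vector and D207N would suggest residual hydrolysis, though depletion alone doesn't guarantee restriction.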